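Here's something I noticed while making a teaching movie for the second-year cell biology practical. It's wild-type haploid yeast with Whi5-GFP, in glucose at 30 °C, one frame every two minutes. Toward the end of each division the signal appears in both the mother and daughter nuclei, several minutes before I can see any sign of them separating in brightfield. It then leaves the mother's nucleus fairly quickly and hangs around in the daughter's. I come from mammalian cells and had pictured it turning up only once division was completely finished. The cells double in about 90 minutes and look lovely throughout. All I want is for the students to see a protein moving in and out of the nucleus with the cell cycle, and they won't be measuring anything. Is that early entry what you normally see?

Yes, that's normal. Whi5 enters both nuclei in late mitosis, as CDK activity falls and the phosphatase Cdc14 dephosphorylates it. That happens several minutes before cytokinesis, and visible separation comes later still, because the wall between the cells has to be digested.

The lingering in the daughter is expected too. Daughters are born smaller and spend longer in G1 before exporting Whi5 at Start, the yeast counterpart of the restriction point.

Your movie sounds ready to use. Have the students follow one mother and daughter pair, and tell them that Whi5 plays much the same role as Rb in mammalian cells.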